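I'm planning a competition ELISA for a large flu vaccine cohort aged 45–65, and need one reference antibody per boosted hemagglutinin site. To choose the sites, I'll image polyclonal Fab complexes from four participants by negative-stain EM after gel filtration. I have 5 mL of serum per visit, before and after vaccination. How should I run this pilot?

Best answer: Notice that you'll only count what stays attached through the preparation. Processing tends to remove vulnerable material, which then passes for naturally scarce. Flow cytometrists see this when warm enzymatic detachment lowers the macrophage marker CD11b, probably by cutting it off.

Your vulnerable material is any Fab that prefers a strain your participants met decades ago. The vaccine can recall its B cell through many weak contacts, but the single-armed Fab probably leaves the vaccine protein during gel filtration. You could omit a boosted site from the entire ELISA study.

Such Fabs can still be seen on an older hemagglutinin, so express a couple matching your cohort's early exposures alongside the vaccine one. Run both visits against each protein in its own tube, since strains look identical in stain. Keep the older-strain baselines, or existing immunity will look like boosting. Choose reference antibodies for every site that rises on any protein, and coat the ELISA plates with the strain that revealed it.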